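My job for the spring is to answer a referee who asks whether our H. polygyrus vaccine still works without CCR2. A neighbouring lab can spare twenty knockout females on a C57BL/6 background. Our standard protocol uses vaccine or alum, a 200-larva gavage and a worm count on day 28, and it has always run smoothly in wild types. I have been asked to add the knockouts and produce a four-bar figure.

Before promising four bars, I need to ask who will be alive on day 28. Our smooth runs all involved normal monocytes. Without CCR2, alum-only mice may die with intestinal bleeding when larvae exit the gut wall on days 7–9, even though vaccinated knockouts come through and clear their worms.

Can I answer the referee without that bar? Yes, I can compare the vaccinated knockouts with vaccinated wild types and put a confidence interval on the difference. For protection I will use 1 − (vaccinated mean / wild-type alum mean) and say so in the legend.

The risk is thinly documented and could vary with microbiota, so three knockouts go into an unvaccinated pilot. I need approved humane endpoints and a rota covering days 6–10 for weights, pallor, hunching and blood in droppings. Any casualty gets a necropsy.

Should the pilot go badly, the alum knockouts move to day 5 or 6 with matched comparators, giving me larval numbers and intestinal monocyte counts but nothing on expulsion. The figure gains a survival panel, and the missing bar reads "unavailable", because zero would look like a cure.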